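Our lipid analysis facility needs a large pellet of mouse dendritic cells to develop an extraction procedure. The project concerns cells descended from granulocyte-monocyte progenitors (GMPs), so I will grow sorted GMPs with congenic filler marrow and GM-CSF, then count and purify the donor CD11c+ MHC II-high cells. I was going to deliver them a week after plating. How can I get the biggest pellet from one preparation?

Move the harvest to the third week, provisionally days 16–21. GMP-derived dendritic cells peak after week two and are then mainly CD32b-positive. A one-week culture suits monocyte-dendritic cell progenitors, whose output peaks by about day 7, and two extra days will not close that gap. Plan for 21 days, renewing half the GM-CSF medium every three to four days. Because the schedule rests on one laboratory's work, count donor dendritic cells in spare wells on days 7, 14, 17 and 21, and use the best day for your pellet.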